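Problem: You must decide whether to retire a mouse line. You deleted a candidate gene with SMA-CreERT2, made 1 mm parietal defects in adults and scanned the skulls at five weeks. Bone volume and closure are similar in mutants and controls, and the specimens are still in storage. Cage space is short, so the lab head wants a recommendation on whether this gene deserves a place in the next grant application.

Most people would first run a power calculation on the scan results, then drop the line when the required cohort looks enormous. That calculation uses a diluted effect. Roughly three fifths of the repair bone grows on the dural side, where this driver scarcely acts. Even a 50% loss everywhere else removes just 20% of new bone, or 6% of a volume that is 70% old skull.

Remedy: Keep the breeders until you have done the following.

1. Confirm which sites recombine in injured reporter mice given your deletion tamoxifen schedule. Declare those sites primary before examining mutant sections.
2. Decalcify the stored skulls and stain central sagittal sections with hematoxylin and eosin, retaining both surfaces and at least 0.5 mm of flanking bone.
3. Use cement lines and collagen alignment to outline new bone separately on the outer surface, leading edge and dural surface.
4. Compare genotypes at each site, using per-mouse means.

A deficit that follows the reporter supports keeping the line. Narrow confidence intervals around zero at labeled sites support retiring it, while wide intervals leave the question open. Unchanged dural bone should not count against the gene.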